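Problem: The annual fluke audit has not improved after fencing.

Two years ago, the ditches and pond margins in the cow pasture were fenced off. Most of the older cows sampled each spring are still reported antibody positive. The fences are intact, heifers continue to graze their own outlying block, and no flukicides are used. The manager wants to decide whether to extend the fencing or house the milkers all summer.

Likely cause: The audit may be unable to show success. In untreated cattle, a few long-lived flukes can apparently maintain antibodies in many cows for years. These could date from before fencing, and infected replacements may keep arriving. Expect antibodies to fade within roughly six months only after effective treatment.

Check: Trace each cohort's grazing, including dry periods. Before turnout, obtain S/P% values for second-season heifers, first-lactation cows and the oldest cows, and test the cows' faeces. Suspect residual infection where values are low to moderate, drop with age and accompany few eggs. Suspect continuing transmission where old cows remain high, coproantigen is strong and several shed eggs.

Confirm: These patterns have limited evidence and no validated cutoff. Turn seronegative cows out on the fenced pasture, rebleed at housing and examine faeces in winter.

Action: If they convert without other exposure, strengthen adult control. If they stay negative, postpone both proposals and target heifer treatment and grazing. Watch the bulk milk trend and repeat after unusually wet summers.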